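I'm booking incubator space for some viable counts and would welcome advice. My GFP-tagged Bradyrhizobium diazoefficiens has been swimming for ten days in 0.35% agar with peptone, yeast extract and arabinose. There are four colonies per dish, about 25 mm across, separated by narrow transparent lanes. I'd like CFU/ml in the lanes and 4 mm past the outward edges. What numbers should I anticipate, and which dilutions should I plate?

Anticipate about 10⁷ CFU/ml at 4 mm and about 10⁸ in the lanes, even though both look empty. It is tempting to give the visible edge a broth-like density and let it fall exponentially to around 10⁵. That can be a hundredfold too low and leave you with uncountable drops. Hazy agar may hide many cells, and a motile fraction appears to travel ahead of the front.

1. Run a pilot from the outermost clear agar inward, using fresh tips. Include several measured distances, your 4 mm point, the edge and the centre, which should be densest. Sample the lanes separately. Extend the transect until counts reach the detection limit, if the dish allows.
2. Take the blank from an uninoculated dish, since no clear patch on your test dish is guaranteed to be empty.
3. Put 100 µl of agar into 900 µl of sterile diluent. Vortex for 30 seconds, shake for 10 minutes and vortex again. This is already the 10⁻¹ dilution.
4. Plate three 20 µl drops at every total dilution from 10⁻² to 10⁻⁶. Continue to 10⁻⁸ for turbid samples. Expect about 20 colonies per drop at 10⁻⁴ for the 4 mm point and at 10⁻⁵ for the lanes.
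5. Count after about five days. Divide the mean count by (0.02 ml × total dilution) to obtain CFU/ml of agar, then narrow the range for the main run.

If the counts look like carryover, inspect undisturbed clear agar for GFP cells under the microscope. Before interpreting the lanes as killing, use live/dead staining with dyes distinguishable from GFP and transfer some lane agar to fresh medium. The cells may be alive with their growth and swimming suppressed.

My figures are order-of-magnitude guides from one strain, and they do not tell you how far the population extends. Let your pilot settle that.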